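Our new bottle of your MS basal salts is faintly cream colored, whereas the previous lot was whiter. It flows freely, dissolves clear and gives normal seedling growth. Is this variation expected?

Yes, a slight shift from white to cream is normal between lots of MS basal salts. Your powder flows freely, dissolves clear and supports normal seedlings, so you can keep using it at your usual concentration.

The tint generally comes from the iron component, along with small differences in particle size and residual moisture that change how pale the blend looks. You don't need to adjust your recipe or run further tests. For complete MS salts, the usual amount is about 4.3 g per liter at full strength, with the pH brought to 5.7 or 5.8 before autoclaving. A faint yellow color in the solution, especially at higher concentrations, is also normal and comes from the chelated iron.

The main thing that shortens the powder's life is moisture, because the salts absorb it readily. Store the bottle tightly closed at the temperature on the label, and if it lives in the fridge, let it reach room temperature before opening so that water doesn't condense inside. If you open it most days, moving a few weeks' supply into a small, dry, airtight container will protect the rest.

It is also worth recording the lot number with your experiments and using a single lot within any one comparison, as you would for agar. If you have some of the old bottle left, use it to finish work already under way and start new experiments with this one.

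Should the powder later become wet or hard, darken noticeably or stop dissolving as it does now, send us the lot number and a photograph so that we can look into it.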